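How many things can one small edit break? Replacing a key aspartate in the yeast lipid pump Drs2p stops the pump, as intended. It also sharply cuts the yield of both subunits, perhaps by loosening their association, leaving a poorly matched control.

Removing the last residue of a tail that binds 14-3-3 proteins weakens its grip moderately. But the tail also receives less of the phosphate required for binding, so in cells it seems almost dead. In each case, an unplanned loss accompanies the planned one.

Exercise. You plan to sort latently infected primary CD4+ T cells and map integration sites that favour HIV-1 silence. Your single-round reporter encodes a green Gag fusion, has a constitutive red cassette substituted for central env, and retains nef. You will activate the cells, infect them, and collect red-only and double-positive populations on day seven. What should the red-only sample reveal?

Solution. The substitution also alters something with a second use. Envelope is the planned loss, while Tat and Rev, like pump yield or phosphorylation, are possible casualties, because their intron now holds the cassette. Without enough of them, transcription and RNA export falter. The red-only sample could be large and full of sites that normally permit expression, diluting any signature of latency.

Fortunately, the cassette can go elsewhere. Choose a reporter carrying it beyond the second tat and rev exons, at Nef's expense. Because published experience is inconsistent, measure spliced tat/rev relative to gag in cells transfected with reporter or parent. Before sorting, plot active fraction against total infection across several doses, and compare designs only where they overlap, since more inoculum means less apparent latency.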